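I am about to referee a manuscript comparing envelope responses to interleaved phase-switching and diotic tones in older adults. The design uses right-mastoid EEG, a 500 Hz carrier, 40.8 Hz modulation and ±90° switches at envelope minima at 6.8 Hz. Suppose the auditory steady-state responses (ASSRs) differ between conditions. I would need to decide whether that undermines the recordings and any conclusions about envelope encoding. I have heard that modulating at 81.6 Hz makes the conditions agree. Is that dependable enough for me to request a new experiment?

For this stimulus and population, it is a sound design choice, but a mismatch alone would not warrant new recordings. At 40.8 Hz, the measured ASSR is larger on average with switching than with the same sound in both ears, despite identical envelopes. At 81.6 Hz, no difference is detectable. That makes agreement a useful check, although two flawed recordings can also agree. With another carrier, montage or population, I would want pilot data before counting on it.

I would organize the report as follows.

1. Point out that 40.8 Hz is the sixth harmonic of the switch rate. The extra amplitude may be that harmonic adding to the ASSR, though an effect of interaural phase on the 40 Hz response itself would also fit. The authors therefore should not read an increase as proof of better envelope encoding. Don't request longer epochs, since the frequencies coincide exactly.

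2. Request both conditions' amplitudes at 34.0, 40.8 and 47.6 Hz, with evidence that the ASSR is well above noise. Peaks at the outer frequencies during switching would show that harmonics reach this region, without settling what causes the increase.

3. Most importantly, request noise levels in nearby nonharmonic bins and artifact rejection rates for each condition. These are the sensible place to begin with existing data. If they match, unequal ASSRs are insufficient grounds for rejecting recordings, whichever is larger.

4. Ask whether anyone was excluded for mismatched ASSRs, and have those exclusions reconsidered using noise and rejection rates.

5. Ask that conclusions about envelope encoding rest on the diotic trials.

6. Suggest 81.6 Hz modulation with 6.8 Hz switching for future work that needs matching ASSRs. It also yields a larger switching response, but no demonstrable signal-to-noise advantage.

If the mismatch is your only concern, recommend revision with these analyses of the existing data, and do not request a new experiment.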